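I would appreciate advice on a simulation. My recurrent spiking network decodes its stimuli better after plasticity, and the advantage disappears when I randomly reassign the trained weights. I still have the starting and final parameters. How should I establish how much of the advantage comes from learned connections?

Reassignment can itself damage a network by leaving strongly driven neurons short of inhibition, so test a never-trained one at the final balance. Measure g, the ratio of mean inhibitory to excitatory charge per spike. Redraw weights from the starting distribution, multiply inhibition by g_final/g_start, and keep plasticity off. Confirm similar firing statistics under identical inputs, then refit the readouts. On held-out accuracy, (trained − redrawn)/(trained − initial) is the share balance cannot explain. It can be almost nothing, though evidence is limited, so check harder stimuli too.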